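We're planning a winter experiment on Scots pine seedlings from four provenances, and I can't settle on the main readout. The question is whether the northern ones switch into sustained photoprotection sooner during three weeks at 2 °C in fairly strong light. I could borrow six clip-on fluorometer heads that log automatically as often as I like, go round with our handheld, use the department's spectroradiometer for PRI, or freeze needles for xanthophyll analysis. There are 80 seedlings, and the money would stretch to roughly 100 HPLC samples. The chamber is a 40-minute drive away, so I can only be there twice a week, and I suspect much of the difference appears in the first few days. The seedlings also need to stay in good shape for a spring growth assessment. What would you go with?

I'd make dark-adapted Fv/Fm from the handheld your main readout. It tracks sustained quenching without harming seedlings, and six heads can't adequately replicate four provenances.

1. Measure all 80 before cooling and at every visit, before lights on. Set chamber dawn to suit your drive.
2. Catch the early days by staggering entry, with provenances balanced across two cohorts. Start one on Monday and the other on Wednesday, then visit Monday and Thursday thereafter, which gives days 2, 5, 7 and 8 across cohorts. If day 1 matters most, move that Wednesday visit and start to Tuesday.
3. Put three heads each on the northernmost and southernmost provenances to fill the gaps. Pulse once predawn and only a few times by day, at least an hour apart, because frequent flashes in the cold may create the decline you're looking for. The safe rate for pine is uncertain, so check neighbouring needles at each visit. If the monitored ones read lower, move the heads and pulse less often.
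4. Spend 96 HPLC samples on four provenances, six seedlings and four dates, such as days 0, 2, 7 and 21. Freeze a few needles predawn in liquid nitrogen, sparing the buds. Zeaxanthin retained overnight supports photoprotection, which Fv/Fm alone can't distinguish from damage.

Compare provenances on their early drop and time to half their total decline. I'd skip PRI, which is sensitive to shoot geometry, unless you want to scale up to canopy sensing later.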